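Can a protein have the right address and still end up in the wrong place? Keep isolated leaf cells in the dark, and one bound for the chloroplast's internal membranes may sit in the fluid beside them. It probably can't insert without the proton gradient from light. So a misplaced protein needn't have a faulty label, because the transport itself can fail.

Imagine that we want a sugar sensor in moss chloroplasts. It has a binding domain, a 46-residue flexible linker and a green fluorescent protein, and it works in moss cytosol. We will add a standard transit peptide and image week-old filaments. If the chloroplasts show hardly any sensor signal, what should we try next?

Our transit peptide is the label, and the envelope is the crossing. If the sensor never crosses, we might abandon a good probe as useless in the stroma. Look first for cytosolic fluorescence, which would point to targeting. No fluorescence could also mean poor expression or degradation.

Lighting helps the leaf protein, but our best lead is the linker. The NADPH sensor NTRC–roGFP2 fails to accumulate in chloroplasts or mitochondria with 45 linker residues, yet reaches both with 30 and responds equally well. Nobody knows why, and ours may differ. So before changing the peptide or the linker's composition, compare 46, 30 and about 25 residues. Image each against chlorophyll, and choose one that both enters chloroplasts and still responds to sugar.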